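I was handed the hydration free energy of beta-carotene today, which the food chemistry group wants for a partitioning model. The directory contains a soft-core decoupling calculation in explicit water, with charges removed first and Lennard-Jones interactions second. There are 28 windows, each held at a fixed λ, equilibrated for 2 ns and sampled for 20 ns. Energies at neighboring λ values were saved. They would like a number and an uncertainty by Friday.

This is a big solute, so I should consider whether the path needs changing. If it were being inserted in a few picoseconds, water would get caught inside and be expelled late, wasting work. I would then supplement the soft core with enveloping distribution sampling, using negative s and a moving energy offset to drag lagging configurations along.

But λ never moves during these runs. Each window gives the water nanoseconds to settle, far longer than it needs to vacate a cavity. There is no schedule for it to fall behind, and I have no reason to expect a meaningful gain from that feedback in equilibrium hydration. I will use the data as they are.

I will discard the equilibration periods, subsample to account for correlation, and apply the Bennett acceptance ratio between neighbors. Summing those differences and reversing the sign turns decoupling into hydration. Then I will make my normal checks of neighbor overlap and agreement between trajectory halves, estimate the uncertainty by block bootstrap, and send the result.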